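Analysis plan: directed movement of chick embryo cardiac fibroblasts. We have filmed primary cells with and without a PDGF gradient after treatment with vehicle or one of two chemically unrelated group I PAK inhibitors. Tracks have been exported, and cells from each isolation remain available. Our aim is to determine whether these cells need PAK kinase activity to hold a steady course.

Agreement between inhibitors will not settle this, because inhibited PAK appears to accumulate as a scaffold that drives excess PI3K signalling. Findings vary between laboratories, so we will first compare phospho-AKT/total AKT, cortactin rings and spreading with vehicle.

We will then track vehicle, PAK inhibitor, 10 µM LY294002 (a PI3K inhibitor) and combined groups. The endpoint is persistence (displacement/path length, equal durations) with gradient minus without. Provided this response survives LY294002 alone and both targets stay inhibited, rescue means catalysis is dispensable under PI3K inhibition. A remaining defect supports a requirement without proving it.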